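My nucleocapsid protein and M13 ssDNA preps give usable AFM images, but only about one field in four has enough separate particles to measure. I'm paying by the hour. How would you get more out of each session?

I'd fix coverage before booking more time, since uneven deposition is the likeliest problem.

1. Prepare a threefold dilution series around 0.5 ng/µl DNA, keeping the protein to nucleotide ratio constant (about 1:10 for mature HIV-1 nucleocapsid).
2. Cover freshly cleaved mica with 20 µl in buffer containing 50 mM sodium acetate and 5 mM magnesium chloride. Wait two minutes, rinse with water and dry with nitrogen.
3. Survey each disc with quick 5 µm scans, abandoning it after three poor fields.
4. On the best, queue 2 µm scans near the centre and measure offline.

Crowded fields need dilution, while bare ones need longer adsorption or spermidine-treated mica. Clumps separated by empty mica suggest aggregation, especially if DNA alone spreads well, so use less protein and incubate more briefly. Keep the salt and magnesium, which limit clumping. You can screen mixtures beforehand on native agarose: with mature HIV-1 nucleocapsid, separate compacted circles run ahead of free DNA, while aggregates smear or stay in the well.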